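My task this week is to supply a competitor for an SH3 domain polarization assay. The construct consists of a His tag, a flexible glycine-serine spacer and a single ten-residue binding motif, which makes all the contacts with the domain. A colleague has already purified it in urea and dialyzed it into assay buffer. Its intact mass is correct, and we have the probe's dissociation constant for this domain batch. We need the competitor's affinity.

I should use the existing preparation and run the usual titration. Urea becomes a worry when local structure positions two separated motifs for simultaneous binding. That arrangement may fail to recover while the stronger motif continues to bind and conceals the loss.

Here, one short motif makes every contact, so there is no arrangement between motifs to preserve, and it should tolerate denaturation. A second, native purification would add little. I will measure the stock concentration, titrate it against domain and probe, and fit the competition constant using the known probe affinity.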